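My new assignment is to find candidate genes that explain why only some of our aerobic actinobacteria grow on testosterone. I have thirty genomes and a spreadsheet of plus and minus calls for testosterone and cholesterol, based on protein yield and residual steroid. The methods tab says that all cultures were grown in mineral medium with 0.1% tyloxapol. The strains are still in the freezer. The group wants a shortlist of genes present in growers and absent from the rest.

My shortlist can only be as good as those minus signs, and each currently means only that a strain failed with tyloxapol. If a capable strain needs methyl-β-cyclodextrin, I will put its working genes among the nongrowers and may discard exactly what I am seeking. A plus on cholesterol offers no reassurance, and neither does testosterone's higher solubility. Carrier needs vary with each strain–steroid pair.

Before comparing genomes, then, I need every negative retested with no carrier and with methyl-β-cyclodextrin. That includes strains without a recognizable cluster, which may still grow. Skipping them would also make my analysis circular.

I will confirm tolerance on a known substrate, starting at 0.5–1.5% cyclodextrin and 0.05–0.5% tyloxapol, and redo the original condition at a lower level if it was inhibitory. Steroid will be 0.5–1 mM.

Every condition gets a steroid-free inoculated control and a sterile steroid control. Protein with steroid minus protein without gives net growth, while 1 − (steroid in culture ÷ steroid in sterile control) gives the fraction removed. I want whole-culture extracts, searched for metabolites as well. Persistent negatives get another round with an extra growth substrate, both without carrier and with each one.

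Then I can rebuild the spreadsheet with conditions attached. A grower shows reproducible net growth and removal, without extra substrate, under at least one delivery. Strains that remove everything without demonstrated growth on it, and strains that accumulate metabolites, get their own categories, since they may share genes with growers. The rest become "not detected under the conditions tried" and form my comparison group.

I cannot predict how many calls will change, because carrier needs have been examined in too few strains. Those that really lack the enzymes will stay negative. Comparing old and new calls will tell me, and then I can start the gene search.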